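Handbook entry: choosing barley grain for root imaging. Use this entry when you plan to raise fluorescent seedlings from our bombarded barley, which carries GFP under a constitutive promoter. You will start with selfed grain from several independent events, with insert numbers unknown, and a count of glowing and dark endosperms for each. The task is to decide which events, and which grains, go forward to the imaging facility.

The customary shortcut is to keep glowing grains from an event segregating 3:1, but that ratio describes only endosperm. In bombarded emmer wheat with mostly multicopy inserts, such grains can give dark seedlings, occasionally throughout an event. Treat this as a risk to check in barley.

1. Retain several independent events, so that you have a replacement if one fails.
2. Germinate about 30 endosperm-positive grains per event. This takes about a week, while advancing a non-expressing line can waste a generation.
3. Sow wild-type grain to show background fluorescence, and some endosperm-negative grain to reveal expressing plants that sorting would miss.
4. Score the seedlings, including their roots, since those are what you will image. Thirty positives out of 30 put the failure rate below about 10% at 95% confidence.
5. Record events separately, because a pooled figure can hide one that fails completely.
6. Where every positive grain gives a glowing seedling, sort on endosperm with spot checks. Where a few seedlings are dark, pick the seedlings themselves. Where most are dark, use another event.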